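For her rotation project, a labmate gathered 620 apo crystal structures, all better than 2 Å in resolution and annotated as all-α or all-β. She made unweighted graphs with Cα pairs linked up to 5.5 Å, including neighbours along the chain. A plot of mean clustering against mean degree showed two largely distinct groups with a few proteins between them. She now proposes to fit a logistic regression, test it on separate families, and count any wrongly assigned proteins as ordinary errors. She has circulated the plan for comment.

Her plan is sound. The thing to look for in such work is a contact threshold that hides the difference between folds. With Cα links reaching 7 Å or more, sheets acquire triangles just as helices do, and the groups merge. At 5.0 Å hardly any triangles remain in either. A poor result under those conditions calls for trying other thresholds before dismissing the measurements.

She used 5.5 Å and kept chain neighbours, which already places her where helices close triangles and sheets close few. Her plot agrees with that expectation. A handful of intermediate proteins is normal even at a suitable threshold, so she can proceed with the graphs she has.

First, she should tabulate the two predictors for every protein. Mean degree is 2E/N, where E counts links and N counts residues. Mean clustering averages 2t/[d(d−1)] across residues, with d the number of neighbours and t the links joining those neighbours to one another.

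Second, she should divide the collection by family, with both classes represented on each side. This prevents close relatives of training proteins from making the test too easy.

Third, she should fit the regression to the training portion, fix the probability at which a protein is called all-α, and apply the model once to the remaining families.

Fourth, she should give a separate success rate for each class, leaving the intermediate proteins in the totals. Removing awkward cases would exaggerate performance.

Finally, her report should state the threshold and make clear that the result belongs to that value and to high-resolution, ligand-free structures of these two classes. Folds that mix helices and sheets would overlap both groups and are outside the claim. I recommend that she run the fit as proposed.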